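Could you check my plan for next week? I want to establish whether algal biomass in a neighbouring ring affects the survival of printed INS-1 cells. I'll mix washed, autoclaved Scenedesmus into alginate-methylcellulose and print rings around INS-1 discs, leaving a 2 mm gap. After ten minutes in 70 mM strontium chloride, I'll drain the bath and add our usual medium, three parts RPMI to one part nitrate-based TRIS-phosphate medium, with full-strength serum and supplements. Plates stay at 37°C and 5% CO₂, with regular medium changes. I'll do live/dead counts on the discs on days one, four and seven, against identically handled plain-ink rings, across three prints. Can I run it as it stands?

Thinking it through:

The usual difficulties in pairing algae with mammalian cells come from keeping both alive, with conflicting needs for light, temperature and medium. Your Scenedesmus is autoclaved, so heat stress at 37°C and oxygen consumption in the dark don't arise. Washing should remove most spent medium, and anything that subsequently leaches from the dead cells is part of the biomass effect you want to measure.

Strontium deserves a thought, because it can substitute for calcium in beta cells and can precipitate with the phosphate in RPMI. But ten minutes at 70 mM is an ordinary alginate crosslinking treatment, you drain the bath and change the medium, and your endpoint is survival rather than secretion. The plain-ink controls get the same exposure. Algal walls might bind some extra strontium, though I'd expect that to be small beside the alginate's capacity.

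The medium mixture dilutes RPMI's salts and nutrients by a quarter and introduces Tris and nitrate. That would concern me more if it were new to the cells, but it is your usual medium, with serum and supplements maintained, and both groups receive it.

For the readout, residual algal pigment could fluoresce red, and dead algae could take up the dead stain. That would matter in a mixed construct, but here they are held in a separate gel 2 mm away and you count only the discs. The same gap is easily crossed by soluble material within your time course. Printing damage and limited oxygen inside the discs should be shared between groups, and three prints let you see whether a difference repeats.

I'm fairly confident that none of these undermines the comparison. Yes, run it as it stands.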